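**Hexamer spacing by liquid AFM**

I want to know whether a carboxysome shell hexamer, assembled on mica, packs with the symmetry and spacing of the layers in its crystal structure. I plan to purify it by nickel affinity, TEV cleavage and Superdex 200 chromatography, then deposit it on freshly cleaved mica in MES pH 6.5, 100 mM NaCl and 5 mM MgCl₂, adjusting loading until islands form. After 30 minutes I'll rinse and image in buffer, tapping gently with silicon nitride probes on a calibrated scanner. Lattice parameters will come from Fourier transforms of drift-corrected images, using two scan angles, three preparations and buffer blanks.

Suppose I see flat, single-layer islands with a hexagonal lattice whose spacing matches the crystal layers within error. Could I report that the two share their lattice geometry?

Your claim depends on whether anything other than the protein's own packing could produce a matching lattice. Mica is the obvious candidate, since its cleaved surface is also hexagonal. However, its repeat is about 0.5 nm, whereas shell hexamers sit roughly 7 nm apart, so the two cannot be confused in a Fourier transform. Mica might orient the islands or favour their assembly, but it is unlikely to impose the crystal spacing by coincidence, and your question concerns assembly on mica anyway.

The probe will broaden features and distort the apparent size of pores and island edges, but it does not change the distance between repeating units. Even a double tip superimposes shifted copies with the same period. Drift and scanner error can stretch or shear a lattice, although your calibration, drift correction and two scan angles address that directly. Tapping damage would tend to disorder or remove islands, so it would hardly create a false match.

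On the sample side, an affinity tag could alter edge contacts, but you cleave it, and gel filtration removes aggregates. Salt deposits are implausible in this buffer when the sample stays wet, and the blanks would reveal them. Stacked layers would show up in the height measurements, which in your scenario indicate a single layer.

The remaining question is how far the result reaches. Matching symmetry and spacing would not establish identical side-chain contacts, show which face of each hexamer points upwards, or prove that native carboxysome facets pack the same way. Your proposed statement requires none of those things, because it compares only the geometry that the images measure.

I would go ahead as planned. If you see the result you describe, you can report that the layers on mica and those in the crystal share hexagonal lattice geometry and spacing within your measurement error. I am confident that the risk of an artefact producing that agreement is low under these conditions.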